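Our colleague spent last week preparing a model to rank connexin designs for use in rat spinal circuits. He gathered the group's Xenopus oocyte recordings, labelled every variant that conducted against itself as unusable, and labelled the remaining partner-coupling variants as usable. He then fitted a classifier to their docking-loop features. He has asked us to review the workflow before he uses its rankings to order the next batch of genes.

The labels need attention before the order goes out. They describe behaviour in frog oocytes, whereas the rankings are supposed to predict usefulness in rats. A variant can self-couple in oocytes and still be selective in mammalian cells, so the model could learn to avoid good designs. Cross-validation against the same labels would not reveal this.

He should mark the oocyte self-couplers as unresolved and retest those that work with a partner, along with the apparent successes. A two-colour docking screen in HEK293FT cells, with membrane localization checked, can narrow the field. Dual patch clamp in Cx43/Cx45 knockout cells should then supply the labels, beginning with about ten pairs per condition.

A usable pair conducts together while each member alone matches untransfected controls, within limits tight enough for the spinal circuit. Variants that still self-couple belong in the redesign class. He can then refit, retaining the oocyte data for gating and rectification.

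He should not simply reverse the old labels. The host difference rests on one variant, and his retests will show how often it affects this collection.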